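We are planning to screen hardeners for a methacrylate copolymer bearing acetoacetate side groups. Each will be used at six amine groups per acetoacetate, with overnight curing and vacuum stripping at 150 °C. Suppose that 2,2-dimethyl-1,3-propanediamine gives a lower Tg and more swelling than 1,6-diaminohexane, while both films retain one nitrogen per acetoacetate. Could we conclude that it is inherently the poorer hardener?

Your ranking would rest on a single, very forceful condition. Strong driving can favour a rival pathway and make a capable candidate look bad. A peptide that guides enamel regrowth can appear useless in a highly supersaturated solution, probably because mineral precipitates indiscriminately.

The sixfold feed may be your supersaturated bath. It leaves many diamines tethered by one end, and your shorter candidate could then bite back to form a six-membered ring. You might discard a hardener that works well in smaller amounts.

Excess 1,3-diaminopropane depresses Tg in polyglycerol networks while nitrogen still looks stoichiometric, probably through such cyclic aminals, which outlast stripping and connect nothing. Your combination needs its own test. Compare both hardeners at 1.0, 1.2, 1.5 and 2.5 as well as 6. If rings are responsible, the short one should show its highest Tg and least swelling near stoichiometry, with unconjugated ester returning near 1739 cm⁻¹ at high feed, though your backbone esters may mask that band. Rank each hardener at its own best ratio.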